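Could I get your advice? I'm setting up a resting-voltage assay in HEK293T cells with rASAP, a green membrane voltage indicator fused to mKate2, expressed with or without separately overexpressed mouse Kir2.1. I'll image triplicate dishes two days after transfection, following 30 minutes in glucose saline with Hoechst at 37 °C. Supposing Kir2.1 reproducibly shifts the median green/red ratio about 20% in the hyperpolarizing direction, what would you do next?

Let's start with what should happen. HEK293T cells rest at roughly −30 to −50 mV, and Kir2.1 should pull them towards the potassium equilibrium potential, near −85 mV in ordinary saline. ASAP brightens on hyperpolarization, so a 20% rise in green/red is plausible.

Could the channel protein alter the sensor independently of voltage? We would need crowding, contact or altered trafficking to change green relative to red by a fifth. The fusion largely cancels expression differences, and we have no reason to expect a separate channel to bind the sensor. Beside an expected shift of tens of millivolts, that is an unlikely explanation.

So we read this as hyperpolarization and next calibrate it in millivolts. We can step external potassium through about 5, 15, 50 and 140 mM, replacing sodium and keeping temperature and imaging settings fixed. The Kir2.1 cells should approximately follow the Nernst potential, with their ratio falling to meet the controls in high potassium, where both sit near 0 mV. That gives us a working scale, which we can anchor by voltage-clamping a few cells if we need accurate absolute values. Then we start using the assay, with Kir2.1 as our hyperpolarized reference.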